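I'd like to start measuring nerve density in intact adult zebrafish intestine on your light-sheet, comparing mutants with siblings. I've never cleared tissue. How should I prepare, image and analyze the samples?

I'd use whole-mount immunostaining and ethyl cinnamate clearing, which is cheap and forgiving. Practice on a few spare fish, and confirm that the objective and chamber tolerate the solvent.

Fast size-matched fish for 24 hours, dissect and gently flush the gut, and fix it straight in 4% PFA overnight at 4°C. Wash, then block overnight in PBS with 1% Triton and 5% serum. Stain for acetylated tubulin (fibers) and HuC/D (cell bodies), starting around 1:500 and 1:200 for three days. Follow with red and far-red secondaries for two days, washing for a day after each incubation. The usual primaries are both mouse IgG2b, so choose a rabbit version of one. Include a no-primary control.

Embed in 1% low-melting agarose, dehydrate through 30, 50, 70 and twice 100% ethanol for two hours each, and clear overnight at room temperature. Cloudiness usually means residual water. If you need native reporter fluorescence, try aqueous CUBIC instead.

Image at roughly 0.5 to 1 µm per pixel with 2 µm steps and identical settings, adding 488 nm autofluorescence for outlining the wall.

Outer muscle can peel off mouse gut unnoticed, taking the myenteric plexus with it. Fish may differ, but check a 3D surface view and measure only intact wall, leaving out nerve bundles arriving from outside.

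Segment and skeletonize fibers in Fiji, reporting length per serosal area separately for anterior, middle and posterior gut. Start with six to eight fish per genotype, processed together and analyzed blind, and treat each fish as one replicate.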